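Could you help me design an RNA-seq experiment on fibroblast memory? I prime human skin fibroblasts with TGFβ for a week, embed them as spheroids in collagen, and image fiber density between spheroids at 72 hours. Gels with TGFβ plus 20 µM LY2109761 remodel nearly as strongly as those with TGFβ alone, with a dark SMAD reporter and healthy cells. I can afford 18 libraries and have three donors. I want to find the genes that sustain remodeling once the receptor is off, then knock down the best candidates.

Hold the libraries until you know that this is memory. At 20 µM, LY2109761 can itself provoke MEK–ERK-dependent remodeling in viable, SMAD-silent cells, whereas about 2 µM suppresses remodeling. Your candidate list could simply describe a drug side effect.

First, image each donor's gels across threefold dilutions from 20 to 0.25 µM, both with and without TGFβ. Pretreat for 90 minutes and hold DMSO constant, no higher than 0.2%. The evidence for those doses is narrow, so your donors may differ.

Second, plot remodeling at every dose. A dip followed by a rebound, with drug alone exceeding vehicle, points to the compound. Pick the lowest dose that blocks SMAD and reduces remodeling while leaving viability intact and the phospho-ERK to total ERK ratio unelevated.

Third, sequence six conditions per donor: vehicle, the chosen dose and 20 µM, each with and without TGFβ. This lets you flag genes induced by excess drug.

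Pursue memory knockdowns only if substantial remodeling survives the chosen dose. If it falls to baseline, study what continued receptor signaling maintains.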